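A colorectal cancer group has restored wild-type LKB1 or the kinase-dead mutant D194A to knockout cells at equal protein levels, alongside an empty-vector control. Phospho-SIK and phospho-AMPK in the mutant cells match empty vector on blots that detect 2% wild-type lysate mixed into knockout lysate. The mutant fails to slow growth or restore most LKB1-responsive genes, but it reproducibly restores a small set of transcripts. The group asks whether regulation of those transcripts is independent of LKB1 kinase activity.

A mutant's rescue comes from the protein's physical presence plus any remaining catalysis. These are confounded when an allele leaks, as with K78I, whose roughly 10% activity can restore transcription and anti-PD-1 sensitivity without slowing tumors. Here the allele is D194A, shown to be inactive in these cells by a sensitive assay. The catalytic contribution therefore drops out, and the usual reading holds. Calculate (mutant − vector)/(wild type − vector) from each transcript's log expression, and report values near one as supporting kinase-independent regulation.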